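Germinated bottle gourd seeds can take up a gene-silencing vector simply by soaking for a day with bacteria that carry it. A fairly dilute suspension silences most seedlings, whereas the denser one used on leaves silences far fewer, possibly by provoking stress or defenses. This illustrates a common pattern: success rises with the intensity of a treatment and then falls, so the peak has to be located.

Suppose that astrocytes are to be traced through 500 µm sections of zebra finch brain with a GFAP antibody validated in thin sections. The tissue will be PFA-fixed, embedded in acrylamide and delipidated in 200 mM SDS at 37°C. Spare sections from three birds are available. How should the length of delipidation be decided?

Hours in SDS take the place of bacterial density, and traceable cells that of silenced seedlings. Choosing a generous exposure for safety could erase deep processes from the images and make astrocytes seem simpler than they are.

In comparable mouse sections, labeling can be at its best after one to two days and shallower after three, probably because epitopes deteriorate. Reports are mixed, and neither the timing nor the decline can be assumed for finch GFAP. Clear matched pieces for one, two and three days, stain for 18–24 hours, and record full-depth stacks at identical settings. Choose by brightness and half-maximum depth, not by clarity. Test longer times if labeling is still improving, and verify central staining under the final protocol.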